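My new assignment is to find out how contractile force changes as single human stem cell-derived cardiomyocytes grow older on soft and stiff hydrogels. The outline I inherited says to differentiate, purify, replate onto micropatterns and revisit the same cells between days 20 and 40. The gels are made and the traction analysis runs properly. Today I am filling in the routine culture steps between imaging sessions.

Convention says to put purified cells back on glucose, but their early advantage in size and strength tends to give way to falling force and earlier death, especially on stiff substrates. I will therefore treat lactate selection medium as their permanent diet, including at replating. They will get RPMI 1640 without glucose, plus glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, every other day until day 40. Since laboratories disagree about the benefit, I will run glucose-fed sister gels at each stiffness and judge force and retention at the end.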